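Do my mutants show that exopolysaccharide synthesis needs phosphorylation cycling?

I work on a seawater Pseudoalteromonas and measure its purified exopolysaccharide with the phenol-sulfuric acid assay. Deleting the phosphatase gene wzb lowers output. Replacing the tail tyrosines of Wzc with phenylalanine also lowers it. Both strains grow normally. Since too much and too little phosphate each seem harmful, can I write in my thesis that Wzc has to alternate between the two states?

You could be claiming cycling from two mutants that imitate the same state. An unphosphorylated Wzc tail can bind its neighbor through a tyrosine hydroxyl. Deleting wzb favors breaking that contact with phosphate, while phenylalanine removes the hydroxyl altogether. Simple inhibition by phosphorylation could explain both results.

You are missing an unphosphorylated kinase that still has its tyrosines. Find the Walker A lysine by alignment and replace it with alanine, both in the parent and in your wzb deletion. Deleting wzc will not do, since export may need the protein.

Assay these beside the parent and the wzb deletion. If inactive Wzc gives more polymer and the double mutant matches it, phosphorylation is inhibitory. If inactive Wzc gives less, cycling remains possible, as do protein loss and defective nucleotide binding. Blot for Wzc abundance, and check that the deletion strain's phosphotyrosine signal vanishes in the double.

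This reversal rests on one organism, so yours could go either way. Also mention in your thesis that other kinase targets could contribute.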